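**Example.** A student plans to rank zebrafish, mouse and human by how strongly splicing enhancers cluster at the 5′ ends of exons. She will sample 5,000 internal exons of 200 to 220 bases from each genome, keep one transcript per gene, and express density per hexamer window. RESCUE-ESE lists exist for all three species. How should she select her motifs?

Differences in exon length might seem the main threat, but her narrow size range removes them.

What remains is that every contestant comes with a different judge. When criteria are predicted separately, a ranking can reflect how well each prediction worked. With native lists, zebrafish would probably finish last for that reason. Its species-specific hexamers, some nine-tenths of the list, are roughly 40% C and under 20% A, whereas many verified enhancers are A-rich. The list favours amino acids that zebrafish avoids near boundaries, although its preferences there closely match those of mammals.

She should select motifs on evidence gathered before the scan. After comparing each list's composition with coding sequence and verified enhancers, she fits frequency against distance over codons 2 to 34 for 23 amino acid groups, splitting leucine, arginine and serine by codon block. These slopes should correlate negatively with each group's representation in a list, and for the zebrafish list they do the opposite. She then tests the human list and the shared hexamers, both unproven in fish, applies those that pass to all three species, and accepts only a ranking that holds across them.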